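Depletion with CD4 antibodies is meant to clear helper T cells from a sample while sparing B cells. Mouse panels rely on this. In rat spleen, however, most B cells of the marginal zone also carry CD4, so the procedure would be expected to discard many of them.

Similarly, the protein MPP8 is used to locate the gene-silencing complex HUSH on chromosomes. Because MPP8 also binds there without HUSH, its signal can climb where the complex is being lost. In both cases, a label has more owners than its user assumes.

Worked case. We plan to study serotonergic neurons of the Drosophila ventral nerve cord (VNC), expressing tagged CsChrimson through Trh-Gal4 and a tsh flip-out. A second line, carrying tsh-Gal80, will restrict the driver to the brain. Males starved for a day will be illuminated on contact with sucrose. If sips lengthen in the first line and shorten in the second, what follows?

Here tsh stands for the VNC as CD4 stands for T cells and MPP8 for HUSH. Any brain cells it admits will have their effects recorded under "VNC". Opposite results in the two lines offer no protection, because a few brain neurons can act against the population they belong to.

The flip-out can indeed retain lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, and the SEL cells match sugar-responsive neurons in position. Count tagged cells in both clusters in several serotonin-stained brains. If they are present, conclude that activating VNC, SEL and PLP neurons together lengthens sips in starved flies. Credit the VNC alone only if the effect survives verified removal of the brain expression.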